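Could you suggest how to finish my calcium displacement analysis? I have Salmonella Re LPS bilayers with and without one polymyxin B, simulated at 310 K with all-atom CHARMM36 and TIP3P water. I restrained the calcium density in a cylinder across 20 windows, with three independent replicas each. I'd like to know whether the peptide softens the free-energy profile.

The standard analysis suits these data. Such comparisons become hazardous in Martini 2, where stripping out calcium can freeze the coarse-grained headgroups and water, and polymyxin makes that happen at milder depletion. Your runs are all-atom, so that model's behavior gives you no reason to discard windows or distrust the sign.

1. Plot the calcium density ξ against time in each window and remove the equilibration period.
2. Confirm that neighboring histograms overlap, adding windows at any gaps.
3. Build a profile for each replica with WHAM or MBAR, and set each minimum to zero.
4. Compare the first and second halves of production. Calcium exchanges slowly on phosphates, so extend any windows that still drift.
5. Fit F = k(ξ − ξ₀)² + c around each minimum, using the same fitting width throughout.
6. Estimate the uncertainty in k from the spread between replicas.

If polymyxin B lowers k by clearly more than that uncertainty, report that it eases calcium displacement. Report any shift in ξ₀ separately, as a change in preferred calcium density.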